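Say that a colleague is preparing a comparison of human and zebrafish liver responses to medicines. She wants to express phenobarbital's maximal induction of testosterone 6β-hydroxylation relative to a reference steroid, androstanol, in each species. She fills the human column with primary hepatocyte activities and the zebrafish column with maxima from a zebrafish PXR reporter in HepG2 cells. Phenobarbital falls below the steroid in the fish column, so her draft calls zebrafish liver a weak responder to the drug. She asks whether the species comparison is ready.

The zebrafish column needs replacing before the species can be compared. The reporter roughly predicts the concentrations at which these compounds act, but it reverses the order of their maxima. In adult zebrafish primary hepatocytes, phenobarbital gives about twice the maximal testosterone 6β-hydroxylation that androstanol does. Her table could therefore present a difference between assays as a difference between species.

She should expose zebrafish hepatocytes to both compounds for 48 hours, with vehicle and viability controls, and measure the same reaction as in the human cells. The androstanol series should center near 20 μM and reach about 200 μM. The phenobarbital series must reach about 3 mM, because half-maximal induction takes about 0.9 mM. Ending at 100 μM would make the drug look weak all over again.

For each species, she should then divide the phenobarbital maximum by the androstanol maximum, treating the vehicle baseline in the same way. She should remove the claim of a weak response and rewrite the comparison from those two hepatocyte ratios.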